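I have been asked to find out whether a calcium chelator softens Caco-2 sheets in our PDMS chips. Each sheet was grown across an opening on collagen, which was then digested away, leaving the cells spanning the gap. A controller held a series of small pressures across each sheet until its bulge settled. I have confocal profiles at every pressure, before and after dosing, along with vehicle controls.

I will convert the settled bulges into tension against strain and compare the slopes. First, though, what carries the load?

If these cells sat on a PDMS membrane, the polymer would dominate the stiffness, and even badly damaged tissue might leave the static stretch unchanged. I would then time the recoil after pressure release against a stripped chip, since soft tissue can still add considerable damping. That readout has had mixed results across labs and would need checking on our own devices.

But the support here was digested away. Only cells span the opening, and the PDMS merely holds their edge. Nothing stiff stretches alongside them to hide a change, so the steady shape reports on the tissue directly.

For each roughly spherical cap, I will fit the radius of curvature R and calculate tension as T = ΔP·R/2, taking strain from the change in area. Then I will compare slopes over the same strain range. A drop beyond that in the vehicle controls, and beyond the scatter between sheets, means softening.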